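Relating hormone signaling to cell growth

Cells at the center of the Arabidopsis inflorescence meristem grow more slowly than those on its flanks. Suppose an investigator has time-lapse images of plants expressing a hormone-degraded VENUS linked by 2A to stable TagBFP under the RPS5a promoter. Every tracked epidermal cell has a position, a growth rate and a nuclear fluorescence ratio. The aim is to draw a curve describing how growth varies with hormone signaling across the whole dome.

Plotting growth directly against the ratio confounds signaling with position. For reasons not yet established, pRPS5a-driven VENUS-2A-TagBFP has a depressed ratio at the center even in the absence of a degron. The slowest cells thus receive inflated signaling scores, and the hormone may appear to restrain growth when it does not.

The essential remedy is a nondegradable line sharing the sensor's promoter, fluorophores, linker and localization. A hormone-insensitive degron is the nearest match, but such constructs can be silenced. Prepare a degron-free line as well, and verify meristem expression in the generation to be imaged.

Record sensor and control under the same conditions, and obtain R = VENUS/TagBFP for every epidermal nucleus. Register the meristems by primordium position and center, ideally marked by CLV3. Normalize each control to its own peripheral median, then average across plants in bins small enough to resolve the stem-cell domain. Present this baseline, B(x), next to the sensor map.

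Each sensor value is then corrected as R′ = R/B(x). The signaling score to plot against growth is C − R′, where C is a single constant larger than every ratio, for example 3. This correction presumes a shared multiplicative bias and has not been validated, so check whether the growth relationship also holds where the control is flat and no correction is needed.

Next, test the central end of the curve. Calculate center/periphery from uncorrected R in each plant, divide the sensor mean by the control mean, and bootstrap plants from both lines. Higher central signaling requires a quotient convincingly below one. If no control exists, the central dip remains uninterpreted.

Finally, confirm that applied hormone reduces the sensor ratio while sparing the control. A FRET sensor offers independent evidence about concentration, although degradation also depends on receptors. True central signal may accompany the artifact. Other promoters, fluorophore pairs and tissues require their own baselines.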